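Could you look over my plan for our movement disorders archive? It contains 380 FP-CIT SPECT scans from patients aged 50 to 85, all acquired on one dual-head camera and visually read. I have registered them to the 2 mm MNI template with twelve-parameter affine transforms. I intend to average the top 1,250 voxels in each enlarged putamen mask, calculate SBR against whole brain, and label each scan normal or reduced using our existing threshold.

Change the 1,250 to a patient-specific number, or you risk missing disease in people with small heads. Since striatal volume goes roughly as intracranial volume^0.4, their striata come out too large after affine scaling, and your top voxels would cover only the hottest center.

1. Express each transform as native millimeters to template millimeters, with no voxel-size scaling, and calculate DET = |det(A[:3,:3])|. Expect roughly 0.9 to 2.0, with small heads at the upper end.
2. Select **round(1250 × DET^0.6)** top voxels per putamen. That approaches 1,900 at DET = 2.0, so your masks must be comfortably larger.
3. Compute SBR as their mean divided by whole-brain uptake, minus one, and label each patient by the worse side.
4. Retire your existing threshold and derive another, as normal SBR will be about a tenth lower.
5. Among visually normal scans, regress both versions of SBR on DET. The dependence should shrink without disappearing, and those scans should cluster more tightly, with less overlap with reduced ones.

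Expect a modest gain in classification, mainly among borderline patients.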